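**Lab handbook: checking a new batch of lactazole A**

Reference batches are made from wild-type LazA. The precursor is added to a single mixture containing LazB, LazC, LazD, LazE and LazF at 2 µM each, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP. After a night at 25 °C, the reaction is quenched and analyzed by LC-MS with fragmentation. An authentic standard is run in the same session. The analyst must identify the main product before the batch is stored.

Most people would first look for the native mass and compare the peak with the standard, and that is the right approach here. A different main product is expected when additions are staged. Completing dehydration before adding LazC gives a compound 18 Da light, while adding dehydratase and LazC together after azole formation gives one 18 Da heavy. In this preparation, the precursor meets every enzyme at once, so expect native lactazole A.

1. Calculate the target with the native modification pattern. Subtract 20.026 Da per azole and 18.011 Da for each of four dehydrations from the precursor. Then subtract the leader amide and another 18.011 Da, because ring formation releases both leader and water.
2. Extract the doubly charged ion at m/z 701.20 with a window of about 0.1. A narrow window keeps unrelated signals out of the peak area.
3. Make the routine purity check at 9.005 m/z on either side. These traces show products that differ by one water, which should be present at no more than trace levels with this recipe.
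4. Extract the leader amide, since its release gives separate evidence that cyclization took place.
5. View about ±100 m/z around the quadruply charged precursor. This reveals unfinished linear material, such as might remain if an enzyme stock had lost activity.
6. Compare the product's retention time and MS/MS spectrum with those of the standard, because mass alone cannot distinguish isomers.
7. If both match and the other traces show no problem, record the batch as lactazole A and store it. There is no need to isolate intermediates or try other orders of addition, because this schedule already favors the natural compound.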